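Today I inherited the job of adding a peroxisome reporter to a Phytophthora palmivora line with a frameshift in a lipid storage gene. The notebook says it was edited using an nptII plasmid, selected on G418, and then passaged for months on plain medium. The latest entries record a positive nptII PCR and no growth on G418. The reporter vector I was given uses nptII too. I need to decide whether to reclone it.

My instinct is to reclone, but leftover DNA need not stop fresh nptII from working. My real risk is leftover expression, which would fill the plates with false positives. I will repeat the growth test beside wild type and a resistant line, accepting no growth whatsoever. RT-PCR must show actin but no nptII, with the resistant line positive. Mock-transformed protoplasts must regenerate well without G418 and give nothing with it. This practice rests on sparse P. sojae evidence, so I need all three checks. If they pass, I will try the existing vector.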